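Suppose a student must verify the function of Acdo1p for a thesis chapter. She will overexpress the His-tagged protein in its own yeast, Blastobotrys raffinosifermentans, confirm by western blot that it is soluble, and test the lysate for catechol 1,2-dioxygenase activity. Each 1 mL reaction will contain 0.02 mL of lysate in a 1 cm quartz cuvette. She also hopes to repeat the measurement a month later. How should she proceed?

The customary routine is to add protease inhibitors and freeze the lysate, but here that can produce a clear band with no activity.

**Question 1. How should she prepare the sample, and why?**

She should lyse fresh cells cold, at about pH 7.5, without cocktail or EDTA, and assay without delay. This matters most. Roche cOmplete EDTA-free can suppress more than 90% of the activity, freezing in liquid nitrogen destroys it, and even a day at 4°C takes about half from lysate. If proteolysis makes an inhibitor essential, she should split fresh, inhibitor-free lysate, compare water with inhibitor at the intended dose and exposure time, and accept it only if activity is preserved.

**Question 2. How does she measure activity now and a month later?**

She records absorbance at 260 nm at 20-25°C, with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5. She excludes EDTA, nickel, zinc and polyethylene glycols, which are all strongly inhibitory. She runs known-active and empty-vector controls and subtracts the latter's rate. Her activity in U/mL is (net absorbance change per minute × 1 mL) / (16.8 × 1 cm × 0.02 mL).

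For the later measurement, she promptly purifies the protein by metal affinity, desalts it into PBS at pH 7.4 and stores it at 4°C, where it stays almost fully active for roughly eight weeks.

**Question 3. What would a flat trace justify?**

With soluble protein in fresh, inhibitor-free lysate and a working control, it would justify examining iron loading, tag placement or other substrates. After cocktail, freezing or lysate storage, it would settle nothing about the gene or its metal, and desalting would be no dependable rescue. She should replace such a sample with fresh cells and repeat the assay before writing any conclusion.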